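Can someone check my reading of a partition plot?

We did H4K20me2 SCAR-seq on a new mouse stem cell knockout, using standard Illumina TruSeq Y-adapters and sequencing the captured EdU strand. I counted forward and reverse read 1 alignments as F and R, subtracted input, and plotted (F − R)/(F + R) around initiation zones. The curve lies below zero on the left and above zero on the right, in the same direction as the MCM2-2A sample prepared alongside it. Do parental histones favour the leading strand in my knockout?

Yes, they do, and you can keep your formula as it is.

The sign needs reversing when the counted read represents the complement of the nascent strand. That is reported for IDT xGen UDI-UMI adapters, and it also happens if you count read 2 or sequence the parental strand. You used ordinary TruSeq adapters and counted read 1 from the captured strand, so F represents nascent forward DNA. Your MCM2-2A sample confirms this, since its parental histones are known to favour the leading strand.

Forks to the right of an initiation zone mostly move rightward, making the nascent forward strand the leading one. To the left, the nascent reverse strand leads. An excess on the leading strand therefore gives exactly the shape you describe.

Report it as a leading-strand bias of H4K20me2, and state the adapters and formula in your methods. Bear in mind that partition describes the relative share on each sister. If you also want to say how much parental histone is retained on nascent chromatin, measure that with spike-in-normalised ChOR-seq.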